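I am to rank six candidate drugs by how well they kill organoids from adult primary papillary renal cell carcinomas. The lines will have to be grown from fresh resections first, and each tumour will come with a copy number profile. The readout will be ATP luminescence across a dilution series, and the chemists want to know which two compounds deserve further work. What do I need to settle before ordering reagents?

My ranking depends on the wells containing cancer cells, so the derivation medium comes first. A rich recipe risks favouring stray normal kidney, whose growth drops without either R-spondin1 or A83-01. Papillary tumours form organoids without both, so I'll omit them from the outset. EGF stays, as almost every line needs it.

At passage three I'll compare a chromosome gain confirmed in each tumour with its level in the culture. Where it has faded, I'll try deriving again from purer tissue. Where it holds, the line goes into the drug screen.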